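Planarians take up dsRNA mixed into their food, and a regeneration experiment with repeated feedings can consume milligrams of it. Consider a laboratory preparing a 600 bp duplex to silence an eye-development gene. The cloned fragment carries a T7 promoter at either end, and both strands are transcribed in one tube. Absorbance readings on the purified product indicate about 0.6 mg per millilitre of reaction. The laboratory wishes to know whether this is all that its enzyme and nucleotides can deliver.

The telling detail is that both promoters point into one stretch of DNA. Polymerases travelling in opposite directions probably obstruct one another, and enlarging the reaction preserves that inefficiency. Giving each promoter its own target copy, transcribed outward, can raise yield roughly three- to sevenfold.

The insert should read: three leftward terminators, target, leftward T7 promoter, a spacer of about 225 bp, rightward T7 promoter, target, three rightward terminators. Both copies carry sense on the top strand, since inverting one would produce the same strand twice.

Linearize in the backbone and incubate 250 fmol per 20 µL for two hours at 37°C. Digest with DNase and RNase T1, then purify. Terminators combined with this trimming leave fewer apparent multimers than run-off transcription does.

Calculate dsRNA in micrograms as A260 × 46.5 × dilution factor × volume in millilitres, and estimate the full-length fraction on a native gel. Because few conditions have been examined, confirm the gain in parallel small reactions. The advice does not transfer to bacterial production, where inward-facing promoters do better at this length.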